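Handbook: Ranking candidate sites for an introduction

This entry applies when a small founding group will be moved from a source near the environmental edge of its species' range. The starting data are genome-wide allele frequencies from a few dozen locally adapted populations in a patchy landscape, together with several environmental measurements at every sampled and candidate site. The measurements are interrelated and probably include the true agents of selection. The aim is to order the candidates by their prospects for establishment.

1. Standardize the environments X and apply that scaling to candidates, so that differences share units.
2. Retain all L SNPs passing quality and frequency filters in Y, since selecting outliers offers no dependable gain. Set K from a genetic principal component analysis to absorb population structure.
3. **Fit one latent factor mixed model per variable.** In LEA, use `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`. This choice matters most. A joint fit apportions correlated effects poorly when populations are few, and can predict worse than simple environmental distance. Separate fits double-count, but their steadier coefficients can more than compensate.
4. Join the coefficient vectors as columns of B. For each source-to-site difference vector d, calculate the geometric offset dᵀBᵀBd/L. Use the whole matrix, because summing individual offsets drops the off-diagonal terms.
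5. Rank the lowest offset first, as it implies the least mismatch. Do not report offsets as probabilities.
6. Repeat with each population withheld, and compare with squared Euclidean distance. Report disagreements as uncertainty, because the gain has not been validated on real data.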